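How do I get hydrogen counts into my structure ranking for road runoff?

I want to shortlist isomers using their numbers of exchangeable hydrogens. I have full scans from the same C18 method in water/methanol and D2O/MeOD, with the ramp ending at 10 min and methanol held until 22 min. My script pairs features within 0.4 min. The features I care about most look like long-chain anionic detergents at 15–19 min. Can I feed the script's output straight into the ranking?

Best answer: Redo the late pairs first. Detergents with a polar head and long apolar tail that normally emerge in the hold can run several minutes earlier in deuterated eluents, sometimes by about ten. Your script would then return blanks or false partners, corrupting the ranking. Search from 8 min to past each original time, as not everything moves, and expect sharper peaks around 10–13 min. Confirm them by accurate mass and consistent homologue movement, plus fragments where available. This behaviour is documented on only one column type, so check yours with a surfactant standard in each solvent system.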